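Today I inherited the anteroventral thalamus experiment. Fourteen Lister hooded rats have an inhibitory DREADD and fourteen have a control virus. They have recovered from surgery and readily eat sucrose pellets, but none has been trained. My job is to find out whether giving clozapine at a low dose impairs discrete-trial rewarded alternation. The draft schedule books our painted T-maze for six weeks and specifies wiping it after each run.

What would normal scores tell me? Rather little, because inhibition is partial and a rat with weakened spatial memory could still avoid the arm with the chipped paint. Wiping only tackles smell. Rotating the maze between sample and choice makes smell, appearance, and texture unreliable together, so it belongs in the schedule now. Body turns are a smaller worry, since rats use them poorly after being picked up.

First I need a symmetrical, four-armed maze on a pivot, surrounded by prominent landmarks. Turning our rigid T would move the start and change the task.

I will train for about twelve standard sessions of eight trials, then give at least four drug-free rotation sessions so the procedure is familiar.

On each rotated trial, I will block north, start the rat from south, and force it east or west for a pellet. I will lift it out and turn the maze 90° or 180°, clockwise or counterclockwise. Then I will block the new north arm, open both goals, bait only the room location opposite the sample, and release from the new south arm. Room location decides the score.

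Angle, direction, and sample side must be balanced, with no more than two identical values running. Constant half-turns would teach the rats to revisit the same physical arm. I will aim for a ten-second delay, with equal delay and handling on standard trials.

Both groups get ligand and vehicle in both tasks, with orders counterbalanced. I will check that baseline accuracy and running times match and that controls stay well above 50% with rotation. Then I will test virus by drug within each task, require the three-way interaction for any rotation-specific claim, and use Bayes factors for apparent nulls.

The evidence behind this is narrow, and rotation may just be harder. Direction also remains usable, so I cannot call it a pure landmark test.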